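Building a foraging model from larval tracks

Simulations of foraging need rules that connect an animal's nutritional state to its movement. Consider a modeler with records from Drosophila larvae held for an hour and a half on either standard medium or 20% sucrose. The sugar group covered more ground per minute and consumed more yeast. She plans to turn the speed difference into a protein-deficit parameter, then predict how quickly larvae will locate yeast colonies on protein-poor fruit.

At 0.58 M, this sugar is concentrated enough to make larvae thirsty. They drink about double the usual amount, and water alone restores roughly normal crawling. Their yeast appetite therefore cannot justify assigning speed to protein deficit.

Before fitting, give treated larvae 15 minutes on plain water, keeping rinses short, and compare them with fed larvae and larvae still on sugar. Test speed and feeding separately. Assign whatever water reverses to water balance, and treat the remainder as only possibly nutritional. Otherwise, the model may predict protein searching from a response to thirst.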